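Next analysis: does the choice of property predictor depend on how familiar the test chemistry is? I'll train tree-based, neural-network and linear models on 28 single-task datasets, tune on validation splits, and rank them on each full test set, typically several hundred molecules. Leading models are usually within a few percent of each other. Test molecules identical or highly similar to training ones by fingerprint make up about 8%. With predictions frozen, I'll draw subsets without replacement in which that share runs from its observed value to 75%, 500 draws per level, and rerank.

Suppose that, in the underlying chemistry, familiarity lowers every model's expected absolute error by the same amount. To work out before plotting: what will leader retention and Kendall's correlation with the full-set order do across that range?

If familiarity takes the same amount off every model's expected error, the expected gaps between models stay fixed. That would seem to give us flat curves. But let's imagine we wrongly conclude that familiarity changes the winner, despite frozen predictions and 500 draws. What could have slipped past us?

Let's count molecules. A test set of 400 contains about 32 familiar ones. Without replacement, the largest possible subset is 400 at 8% familiar, 128 at 25%, 64 at 50% and about 43 at 75%. Raising the share means discarding nearly nine-tenths of our data.

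The noise in the gaps between models then roughly triples compared with a 400-molecule sample. That would be harmless if the models were far apart, but our leaders differ by a few percent, so swaps should be common. We also start from the full set itself, where agreement is perfect by construction. The 500 draws only measure this instability more precisely, and they keep reusing the same 32 familiar molecules, with whatever chance preferences those have.

So, taking the largest subset at each level, we expect leader retention and Kendall's correlation both to fall from 1 as the share approaches 75%, even though no model benefits more from familiarity. Retention should be especially vulnerable, while clearly poor models will keep the correlation partly intact. To test our actual question, we should compare each level against random subsets of identical size at the original share. Alternatively, we can fix every subset at about 43, which should give roughly flat but already lowered curves.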